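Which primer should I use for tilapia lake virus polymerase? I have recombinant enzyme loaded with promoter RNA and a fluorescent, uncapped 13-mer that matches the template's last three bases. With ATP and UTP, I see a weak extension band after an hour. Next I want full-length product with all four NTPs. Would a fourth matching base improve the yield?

Best answer: Go down to two matches. This enzyme holds template base 2, counted from the 3′ end, in its incoming nucleotide site and tucks base 3 into a separate pocket. Extra complementarity therefore seats the primer badly. Expect your weak band to vanish when you add CTP, which pairs with base 2 and probably outcompetes the primer, even without making detectable unprimed RNA.

That mechanism is inferred, so compare both overlaps yourself with ATP and UTP, then with CTP added, then with all four. Keep the primer that works throughout.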